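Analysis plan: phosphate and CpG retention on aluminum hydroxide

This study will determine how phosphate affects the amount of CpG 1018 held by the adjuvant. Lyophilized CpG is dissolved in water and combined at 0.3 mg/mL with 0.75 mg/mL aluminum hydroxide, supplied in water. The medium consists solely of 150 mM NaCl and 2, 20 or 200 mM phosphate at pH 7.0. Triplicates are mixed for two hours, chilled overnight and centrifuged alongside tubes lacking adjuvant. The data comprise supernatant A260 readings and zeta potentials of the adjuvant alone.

No component brings detergent into these tubes, and there is no antigen stock to carry any over. This matters because 0.05% LDAO can remove unbound CpG, apparently by precipitation, even at pH 7 in physiological salt while the liquid stays clear. In such mixtures, partial depletion with a negatively charged adjuvant is first suspected to be detergent incompatibility, and the aluminum-free control is compromised as well. That cause is absent here, so the standard depletion analysis will be used.

1. Each supernatant will be diluted into the spectrophotometer's linear range and corrected against a CpG-free blank of matching composition.
2. Concentration in mg/mL will be calculated as A260/(25.6 × path length in cm), multiplied by the dilution factor.
3. The aluminum-free tubes at each phosphate level will be averaged to give the control concentration. This will be compared with the nominal input as a routine check on preparation.
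4. Bound fraction will be calculated for each adjuvant tube as 1 − (supernatant concentration/control concentration).
5. Loading, in mg CpG per mg adjuvant, will be calculated as (control concentration − supernatant concentration)/0.75.
6. Means and uncertainties will be reported for each phosphate level, including the variation among controls. Differences within replicate error will be described as no detectable adsorption.
7. Bound fraction will be plotted against phosphate concentration and zeta potential. Strong binding is expected at 2 mM, where the surface is positive, and much weaker binding at 200 mM, where it is negative. Measured depletion will be interpreted as adsorption.

No additional control series is required. If later work introduces an antigen stored in LDAO, the analyst should first compare aluminum-free recovery with and without that detergent. Evidence for the incompatibility is limited and inconsistent between laboratories, so it must be checked in the actual formulation.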